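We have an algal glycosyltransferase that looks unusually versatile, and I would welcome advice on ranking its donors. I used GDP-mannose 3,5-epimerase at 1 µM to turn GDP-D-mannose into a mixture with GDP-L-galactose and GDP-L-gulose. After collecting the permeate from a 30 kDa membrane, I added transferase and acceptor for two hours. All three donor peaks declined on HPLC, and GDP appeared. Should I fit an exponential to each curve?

Hold off on fitting, and first see whether your permeate epimerises freshly added GDP-D-mannose over two hours. Permeate incubated alone would tell you nothing, since its isomers have already equilibrated.

Whatever the membrane rating, some activity may pass, allowing one accepted donor to draw down the other two. Below saturation, their half-life can be as short as 0.69/((kcat/Km) × [epimerase]). Assuming 1% passage and a kcat/Km of 100,000 per molar per second, that is about 12 minutes. Evidence for such leakage is limited and indirect, so let your own test decide.

If it is positive, try another removal method, then recheck both activity and donor integrity. With inactive permeate, collect early and late samples and identify the glycosylated acceptors. Three accepted donors should give three products, so make sure your separation could resolve them. GDP cannot distinguish the donors and also arises through decay, which a transferase-free blank will reveal.

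Finally, offer untreated GDP-D-mannose alone, and the other donors purified if possible. Rank them only once interconversion is excluded and each loss has a matching product.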